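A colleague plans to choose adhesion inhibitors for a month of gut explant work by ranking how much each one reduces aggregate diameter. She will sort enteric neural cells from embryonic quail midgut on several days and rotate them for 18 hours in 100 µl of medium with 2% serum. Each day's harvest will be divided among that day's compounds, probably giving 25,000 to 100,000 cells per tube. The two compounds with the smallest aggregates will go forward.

This ranking could select whichever compounds happen to be tested on the best sorting days. The planned inputs span 0.25–1.0 million cells/ml. Without any inhibitor, these cells give similar diameters at 0.17–0.5 million but smaller, much more abundant aggregates at 0.67–1.0 million. A month of explant work could therefore go to an inactive compound.

She should count each harvest and put 30,000 cells in every 100 µl tube. At that density, about 0.3 million cells/ml, ordinary counting errors have little influence on size. Spare cells can supply replicates and a vehicle control for each day. Sorting gates, rotation speed and the 18-hour endpoint should stay fixed, since cell composition, speed and time each affect diameter too.

It is possible that crowding starts too many competing clusters, or that it depletes the medium. She doesn't need to decide between these unconfirmed explanations, as the revised design handles both.

She should run the screen at the common density, rank compounds by diameter relative to their same-day controls, and choose her two candidates from that ranking.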